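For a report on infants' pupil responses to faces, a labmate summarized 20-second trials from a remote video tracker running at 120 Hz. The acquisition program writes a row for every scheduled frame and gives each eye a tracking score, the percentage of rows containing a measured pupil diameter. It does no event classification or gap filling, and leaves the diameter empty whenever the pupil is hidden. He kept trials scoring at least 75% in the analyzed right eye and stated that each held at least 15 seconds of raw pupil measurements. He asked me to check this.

The deciding detail is that the score counts only rows with a measured diameter in the right eye. Converting a quality score into seconds goes wrong when software gives credit for time without a pupil signal. SMI's tracking ratio does this by leaving labeled blinks unpenalized, even when a supposed blink is really a long dropout. This program assigns no blink labels, and every closed eye or turned head that hides the pupil lowers the score. His calculation is sound, and he can finish the summary in the ordinary way.

1. Take the right-eye score for each trial, since that eye supplies the results. Every scheduled frame has a row, so the score refers to the full 20 seconds.

2. Apply the 75% cutoff as planned. A trial has 2,400 rows, so passing requires at least 1,800 measured diameters. At 120 Hz, those amount to 15 seconds, exactly as he wrote.

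3. Convert each retained score to seconds by dividing by 100 and multiplying by 20. A score of 85%, for example, would give 17 seconds. Counting the raw rows again would simply repeat what the program has done.

4. Calculate the median and minimum across retained trials, so that readers can see both the typical trial and the sparsest one.

5. Report those values with the cutoff and the number of trials excluded. Include a sentence defining the score, because different programs use similar names for different quantities.

His statement concerns raw measurements, and he should keep that wording, since any later cleaning may remove additional samples. The claim of at least 15 seconds per retained trial can go into the report unchanged.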